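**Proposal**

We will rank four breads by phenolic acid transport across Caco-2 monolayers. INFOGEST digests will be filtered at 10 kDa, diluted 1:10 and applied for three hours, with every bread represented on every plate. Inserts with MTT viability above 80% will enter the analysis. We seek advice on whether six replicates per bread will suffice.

**Review**

Plate effects, the obvious concern, are covered by putting every bread on every plate.

However, the inclusion rule tests survival, while the measurement requires an intact function. A sustained treatment can disable its test system, producing a bias that repetition only makes more convincing. Thus obesity after chronic disinhibition of mouse hypothalamic neurons may be credited to signalling when the neurons have died, probably from overexcitation. Here the hidden injury would be leakage, inflating transport and possibly reordering the breads.

Settle the preparation before the sample size. Though free of intact enzymes, 10 kDa filtrate can sharply lower electrical resistance at 1:10 in monolayers that pass MTT. Switch to 3 kDa, generally tolerated at 1:10; whether 1:5 works depends on the food. As laboratories' findings conflict, pilot every bread and a water digest, requiring 80% of control resistance as well as viability. Calculate replicate numbers from the variance under conditions that pass.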